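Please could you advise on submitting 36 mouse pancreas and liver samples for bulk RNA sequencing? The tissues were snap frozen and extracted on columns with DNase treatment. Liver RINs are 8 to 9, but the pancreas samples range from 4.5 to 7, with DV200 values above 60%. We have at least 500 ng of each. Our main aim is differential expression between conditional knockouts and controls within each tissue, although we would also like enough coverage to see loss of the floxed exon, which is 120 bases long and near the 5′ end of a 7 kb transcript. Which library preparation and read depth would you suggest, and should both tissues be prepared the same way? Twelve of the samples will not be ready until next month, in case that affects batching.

I would use stranded total RNA libraries with ribosomal depletion for both tissues, sequenced at 2 × 100 bases to about 50 million read pairs each. Poly(A) selection of partly degraded RNA favors 3′ ends, so it would lose your 5′ exon and exaggerate quality differences. Your pancreas RINs are common for that tissue, and DV200 above 60% is adequate.

Submit 500 ng each on dry ice, allowing a uniform input of 100 to 200 ng and a repeat, with fragmentation shortened for pancreas according to the kit. Poly(A) libraries at 25 to 30 million pairs are a cheaper option for liver if you will never compare the tissues directly.

Exon loss should be visible in coverage and skipping junctions if the gene is moderately expressed. Digestive enzyme transcripts consume most pancreatic reads, however, so for a weakly expressed gene, RT-qPCR with one primer inside the floxed exon is better value than extra depth. Whole-gene counts may stay unchanged despite successful deletion.

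Hold the RNA at −80 °C and prepare all 36 together next month. If you cannot wait, balance knockouts and controls within each tissue and batch, and include batch in the model. Definitely wait if the late twelve are mostly one genotype. Analyze the tissues separately, and check that pancreas RIN does not track genotype, adding it as a covariate if it drives clustering.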